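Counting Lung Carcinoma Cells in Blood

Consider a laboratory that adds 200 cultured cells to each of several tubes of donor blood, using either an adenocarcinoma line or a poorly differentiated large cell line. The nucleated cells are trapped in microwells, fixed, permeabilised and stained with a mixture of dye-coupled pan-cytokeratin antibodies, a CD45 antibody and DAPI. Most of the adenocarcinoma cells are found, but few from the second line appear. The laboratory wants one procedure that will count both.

A cell is counted only if its fluorescence clears background. When cytokeratin is sparse, pooled direct conjugates may reveal only a tenth of the cells, however many isoforms they cover.

The remedy is indirect staining. Incubate with unlabelled mouse IgG1 cytokeratin antibodies, wash, and follow with a bright IgG1-specific secondary, several molecules of which attach to each primary. Mark leukocytes with an IgG2a CD45 antibody, such as 5B1, so that the secondary ignores them. Half or more of the dim cells may then be detected, although each laboratory must measure its own recovery.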